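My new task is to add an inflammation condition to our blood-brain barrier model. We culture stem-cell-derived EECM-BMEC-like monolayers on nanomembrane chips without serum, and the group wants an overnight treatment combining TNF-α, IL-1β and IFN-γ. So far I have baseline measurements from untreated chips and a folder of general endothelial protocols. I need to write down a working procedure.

I cannot borrow the usual ng/ml concentrations, because I would probably be measuring missing cells. Here, roughly 10 pg/ml per cytokine activates, 25 breaks most barriers, and 50 to 100 leaves holes. Evidence beyond one cell line is lacking, so I will work upward through 1, 10, 25, 50 and 100 pg/ml beside untreated controls.

My first readout will be live phase contrast across the full membrane. Only once I know the coverage will I interpret permeability or ICAM-1, and I will choose an activating dose that leaves the sheet continuous.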